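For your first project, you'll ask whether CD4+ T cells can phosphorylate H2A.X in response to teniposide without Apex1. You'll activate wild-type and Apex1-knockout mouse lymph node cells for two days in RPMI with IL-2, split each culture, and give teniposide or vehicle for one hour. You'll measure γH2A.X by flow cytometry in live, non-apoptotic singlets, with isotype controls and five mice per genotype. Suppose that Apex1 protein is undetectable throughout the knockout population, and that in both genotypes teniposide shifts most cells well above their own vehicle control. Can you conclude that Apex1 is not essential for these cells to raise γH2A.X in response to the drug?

Our claim is only that the response can happen without Apex1, so let's see what could create a false response in the knockout. The obvious candidate is a subset of cells that escaped deletion. But the protein is undetectable throughout the population and most cells shift, so a few escapers cannot account for the result.

Next we consider whether teniposide produces the signal by killing cells, since apoptotic DNA fragmentation gives intense γH2A.X. We treat for only an hour and gate on live, non-apoptotic cells, which makes that a poor explanation for a shift in most of the population. Singlet gating deals with clumps, and the isotype controls address nonspecific staining. A rapid rise is also what we expect when a topoisomerase II poison generates double-strand breaks in activated lymphocytes.

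What else differs between the genotypes? Loss of Apex1 could raise background damage, slow proliferation or alter topoisomerase II levels during the two days of activation. Those differences would matter if we claimed that the responses were equal in size. Here, each culture is split and compared with its own vehicle control, so both halves share that history and the solvent exposure, and one hour allows little change in cell-cycle composition. Five mice per genotype let us see that the shift is reproducible across animals.

Finally, another enzyme might compensate for the missing protein, or the cultures might have selected cells that tolerate its loss. Either way, the cells we measure would still be raising γH2A.X without Apex1, which is all we are asserting. We are making no claim about subsequent repair or survival.

None of these risks threatens the stated conclusion, so we go ahead as planned. With that result, we can conclude that Apex1 is not essential for these activated CD4+ T cells to raise γH2A.X in response to teniposide under these conditions.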